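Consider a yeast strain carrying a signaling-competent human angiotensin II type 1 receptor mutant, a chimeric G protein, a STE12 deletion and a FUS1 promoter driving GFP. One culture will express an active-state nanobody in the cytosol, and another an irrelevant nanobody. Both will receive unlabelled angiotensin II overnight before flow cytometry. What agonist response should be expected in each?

Fluorescence from the ligand is no concern, since the peptide carries no dye.

A stabilizing binder is being made alongside its target, an arrangement that can alter the target's abundance at the membrane as well as its activity. Active-state nanobodies can raise this receptor's output in yeast twofold to more than tenfold, apparently because improved delivery outweighs competition with G protein. With other receptors they can inhibit.

For either effect to appear, however, the receptor must be connected to the reporter. Ste12 is the transcription factor through which the mating pathway induces FUS1, and this strain lacks it. Extra receptor may well reach the surface, but no amount can bridge that gap.

Expect background fluorescence in both cultures, with no induction by agonist. Run the usual stimulated and unstimulated samples and use them as pathway-negative controls. No measurement of surface receptor is needed to make this prediction.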